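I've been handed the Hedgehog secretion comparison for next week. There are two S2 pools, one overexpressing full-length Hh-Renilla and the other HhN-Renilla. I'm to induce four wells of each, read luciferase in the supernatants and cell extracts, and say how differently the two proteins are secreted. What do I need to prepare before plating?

Normally I'd reach for plain complete Schneider's, but that would handicap the full-length fusion. At these expression levels, its self-cleavage is limited by cholesterol. Adding concentrate gets more of it cleaved and more secreted, with no such gain for HhN, so part of the gap I'd measure would come from my choice of medium.

Both pools need an identical dose for as long as they're expressing. I'll make one 50 mL bottle containing 200 µL of 250× cholesterol concentrate and use it for all eight wells, including the medium change at induction.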